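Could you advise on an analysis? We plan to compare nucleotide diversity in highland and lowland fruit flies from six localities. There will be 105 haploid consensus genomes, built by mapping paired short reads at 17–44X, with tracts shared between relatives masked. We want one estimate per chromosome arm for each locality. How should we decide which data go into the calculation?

Whatever you admit will have to speak for what you leave out, and that fails if the target itself affects recovery. Microbiologists meet this when they extract dye from stained bacterial films: treated films can hold more back, so a real increase vanishes from the extract.

In your data, variable sites are the hardest to recover. Demanding calls in nearly every genome could leave most variation behind, making both habitats look poor in diversity and close to the reference. It would even seem to help, by weakening the tendency of shallow genomes to give short distances.

So select genomes, and accept gaps. Calculate each pair's distance over sites called in both, counting invariant ones. Plot each genome's depth against its mean distance to a fixed panel about equally related to your localities, and keep those beyond the bend. Expect something like 25X, but trust your own curve. If a locality has fewer than two such genomes, report its diversity relative to equally shallow genomes from one well-sampled locality.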